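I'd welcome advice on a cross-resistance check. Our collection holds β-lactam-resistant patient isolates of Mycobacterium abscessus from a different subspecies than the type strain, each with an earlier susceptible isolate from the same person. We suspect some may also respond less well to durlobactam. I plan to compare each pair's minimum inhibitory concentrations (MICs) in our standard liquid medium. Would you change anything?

Add agar dilution. In type strain derivatives, PonA1 loss raises the durlobactam MIC more than sixteenfold on five-day 7H10 agar while barely moving it in three-day 7H9 broth. Your subspecies may share that blind spot.

Spot each pair and the type strain on 7H10 with doubling concentrations from 1 to 128 mg/L, and read growth on day five. Before switching routinely, test one pair in duplicate in both formats on days three and five. Accept broth for that isolate and time if it too rises at least fourfold. Otherwise, check agar before dismissing cross-resistance.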